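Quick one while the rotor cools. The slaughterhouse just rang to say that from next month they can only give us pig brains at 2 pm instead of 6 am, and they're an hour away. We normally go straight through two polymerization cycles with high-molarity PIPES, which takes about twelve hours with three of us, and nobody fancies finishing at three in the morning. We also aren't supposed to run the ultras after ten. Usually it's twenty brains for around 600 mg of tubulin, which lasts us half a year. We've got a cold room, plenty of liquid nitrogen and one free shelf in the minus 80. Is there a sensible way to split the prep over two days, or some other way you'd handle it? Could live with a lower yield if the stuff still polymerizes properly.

I'd split it after the first warm spin and freeze the microtubule pellets. That's a well-established stopping point, and the second cycle removes tubulin damaged by freezing, so you should lose some yield but little quality.

Transport the brains in ice-cold PBS, and have buffers and rotors at temperature beforehand. Starting at three, you should have them stripped and homogenized by half past four, clarified by six, and polymerized and pelleted by about half past eight. Drain the pellets well, scrape them into liquid nitrogen in small pieces, and store at minus 80, letting the nitrogen boil off before capping.

Next morning, thaw them directly in cold depolymerization buffer, Dounce thoroughly and leave for 30 minutes on ice. Then carry on from the cold spin, with fresh nucleotides for the second cycle. Leftover lumps go out with the cold pellet, so be patient with the Dounce.

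If twenty brains need several rotor loads, do ten on each of two afternoons and pool the frozen pellets. I'd avoid holding brains or crude homogenate overnight, since assembly-competent tubulin drops substantially.

Save a few aliquots of your current batch and compare the two by turbidity at 350 nm, using about 3 mg/ml in BRB80 with 1 mM GTP and 10% glycerol at 37 °C.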